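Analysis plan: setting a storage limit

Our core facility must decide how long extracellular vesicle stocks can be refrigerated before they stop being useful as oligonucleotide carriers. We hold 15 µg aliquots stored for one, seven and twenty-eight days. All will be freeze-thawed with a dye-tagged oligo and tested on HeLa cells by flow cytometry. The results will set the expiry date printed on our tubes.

The expiry date will rest on vesicle-dependent uptake, defined as cell fluorescence with the complete loading mixture minus that with oligo alone. Both treatments will supply 1 nmol in 250 µL for 4 hours, after which the cells will be washed. We will compare this difference across storage times.

No aliquot will be re-pelleted after loading, because we have not established recovery. A single ultracentrifugation of so few vesicles can all but abolish their signal. Fresh and aged stocks would then appear equally ineffective, concealing any real decline.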